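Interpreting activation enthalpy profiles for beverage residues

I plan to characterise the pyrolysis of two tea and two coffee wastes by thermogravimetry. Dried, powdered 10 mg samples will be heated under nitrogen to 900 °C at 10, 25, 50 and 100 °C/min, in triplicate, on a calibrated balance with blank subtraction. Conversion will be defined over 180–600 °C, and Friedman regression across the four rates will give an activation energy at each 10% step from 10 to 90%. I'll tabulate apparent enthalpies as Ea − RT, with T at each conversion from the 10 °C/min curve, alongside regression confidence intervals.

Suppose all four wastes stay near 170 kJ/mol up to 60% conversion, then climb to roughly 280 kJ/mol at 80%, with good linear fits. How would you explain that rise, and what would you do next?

Friedman analysis compares the rate of mass loss at the same conversion across heating rates. The slope of log rate against 1/T measures the temperature sensitivity of whatever is decomposing at that stage, so in a mixture, Ea changes as successive components are used up.

Subtracting RT removes only about 5 kJ/mol. Faster heating does shift each conversion to a higher temperature, but taking T from the 100 °C/min curve would add roughly 30–50 K and lower the enthalpy by just 0.3–0.4 kJ/mol. Against a rise of 110 kJ/mol, your choice of the 10 °C/min curve is immaterial.

The rise most plausibly marks a change in what is reacting. The plateau near 170 kJ/mol is consistent with overlapping hemicellulose and cellulose decomposition. Beyond 60%, those carbohydrates are running out, and mass loss comes increasingly from lignin, condensed polyphenols, protein-derived residues and developing char. A similar profile in all four wastes is reasonable because they share these broad constituents. The 280 kJ/mol is an apparent value for those overlapping reactions and cannot be assigned to one bond.

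Next, I would plot the enthalpies and their confidence intervals against temperature, over the derivative mass-loss curves, and see whether the climb begins as the main carbohydrate peak gives way to the later shoulder or tail. I would then report the plateau and the rise separately for each waste, and use a multistep model for any rate predictions.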